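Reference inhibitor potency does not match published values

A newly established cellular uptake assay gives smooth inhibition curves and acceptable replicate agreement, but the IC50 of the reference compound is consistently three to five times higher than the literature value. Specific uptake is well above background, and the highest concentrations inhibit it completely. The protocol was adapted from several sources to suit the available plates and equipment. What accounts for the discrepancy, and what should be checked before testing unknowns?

The likeliest explanation is that the assay conditions differ from the published ones, with substrate concentration the first suspect. IC50 depends on the protocol, and smooth, complete curves suggest the assay is basically working. First confirm that the published figure is an uptake IC50 for the same species and isoform, since a binding Ki is not directly comparable.

Then consider these causes in order:

1. Substrate may be too high. For a competitive inhibitor, IC50 = Ki × (1 + S/Km), so substrate at two to four times Km would explain the whole shift. Count both labeled and unlabeled substrate, measure Km locally, and work at a fifth of Km or less.
2. Uptake may have left the linear range. Controls plateau while partly inhibited wells catch up, which understates potency. Shorten the incubation or reduce cell number until uptake is linear and consumes under 10% of the substrate.
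3. The inhibitor may not have equilibrated. Compare 0, 15 and 45 minutes of preincubation, and maintain its concentration when substrate is added.
4. Free inhibitor may be lower than intended. Prepare a fresh stock, check the salt form and dilution arithmetic, omit serum or albumin, and make serial dilutions in DMSO to limit losses to plastic. Very high transporter expression can also deplete a potent inhibitor.

One plate can separate most of these. Run the reference curve under current conditions alongside curves with lower substrate, shorter uptake, longer preincubation and fresh stock, changing one factor each. If none restores potency, reproduce one published protocol exactly, including temperature, sodium and pH, and test a second reference inhibitor. A shared shift points to the system, while an isolated one points to the compound.

A residual threefold difference between laboratories is common. If uptake is linear, reference compounds rank correctly and potency holds within about twofold over three days, proceed with unknowns and include the reference on every plate.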